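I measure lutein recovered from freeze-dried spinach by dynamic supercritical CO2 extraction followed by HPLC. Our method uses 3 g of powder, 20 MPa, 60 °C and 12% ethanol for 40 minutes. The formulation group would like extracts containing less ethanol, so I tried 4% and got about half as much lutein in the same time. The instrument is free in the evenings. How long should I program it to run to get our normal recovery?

First collect timed fractions at 4% ethanol, continuing to at least 80 minutes, to see whether lutein is still coming out. That curve decides whether any practical duration will do.

Calculating a time from your single result assumes that both fluids can reach the same amount of lutein. A weaker fluid may instead level off at a lower yield. It may also keep extracting after the stronger one has finished and nearly catch up. Findings vary among materials and conditions, so you need to check spinach directly.

1. Run 4% and 12% in duplicate on the same powder, changing vials at 10, 20, 40, 60, 80 and 120 minutes. Protect the fractions from light.
2. Calibrate the HPLC down to the most dilute fraction, so that you do not miss a slow tail.
3. Plot cumulative lutein per gram against F = flow × time / powder mass. Keep absolute units, since setting each endpoint to 100% erases the difference you are looking for.
4. Fit Y = A × (1 − exp(−kF)) separately for each ethanol level. Use a common plateau A only if the curves meet.
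5. Multiply your equal-time ratio by the gain from extra time at 4%. If that curve is nearly flat by 40 minutes, doubling gives roughly 0.5 × 1.1, or 55% of normal. If it is climbing, take the gain from the late fractions.
6. If the 4% plateau exceeds your target yield T, calculate F = −ln(1 − T/A) / k, convert it to time, and confirm with a run. If A is below T, the fit offers no duration that works.
7. Check a low plateau by re-extracting the residue at 12%. More lutein means that some was left behind.

Should 4% fall short, test ethanol, temperature and pressure together in a Box-Behnken design with replicated center points. Pick a high plateau and stop when it is reached.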